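If you drink a litre and pass little urine, have you kept the rest? With concentrated milk drinks, some may leave in stool, because unabsorbed carbohydrate holds water in the bowel. The usual subtraction counts that water as retained.

Or weigh a cell in liquid as it enters mitosis. Its faster gain looks like biosynthesis, but the excess can come from swelling, possibly as ions enter. Both numbers are named for one process and collect two.

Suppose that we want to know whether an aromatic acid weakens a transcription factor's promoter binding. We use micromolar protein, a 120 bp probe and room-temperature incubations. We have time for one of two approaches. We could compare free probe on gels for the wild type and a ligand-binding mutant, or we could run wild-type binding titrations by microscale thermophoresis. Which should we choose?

The gel comparison is another subtraction, and will credit binding with every route by which probe disappears. Complex is our retained water or new biomass, and precipitate is our stool or swelling. If the acid prevents precipitation, the gel will overstate the weakening.

A ligand can do exactly that, raising free probe with affinity almost unchanged. The mutant cannot tell us, because both explanations begin with ligand binding.

So choose thermophoresis, but centrifuge first, comparing signal before and after to track insoluble material. If much is lost, lower the protein or adjust the buffer. Titrate with no ligand, saturating ligand and a nonbinding analogue, and claim weakening only when the Kd change clearly exceeds replicate uncertainty and the analogue's effect.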